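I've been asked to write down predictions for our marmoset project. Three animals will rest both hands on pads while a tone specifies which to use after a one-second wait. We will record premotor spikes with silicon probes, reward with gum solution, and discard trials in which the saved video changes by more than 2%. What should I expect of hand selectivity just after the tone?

Our definition of waiting is a tolerance. A tolerance caps the size of a disturbance, but leaves it free to differ between conditions, and a small difference that repeats will survive any amount of averaging.

Here a marmoset could stir its left fingers after every "left" tone and never lose a trial. Motor commands or feedback would add to the selectivity, and I would credit the sum to rapid selection. Such movements probably explain some brief post-cue tuning in monkeys, though the evidence is thin. For our marmosets it is only a suspicion, and I can't say which of them would do it.

My prediction is therefore conditional: an early burst may appear in animals whose hands betray the instruction. I'll extract luminance and centroid traces for each hand, referenced to before the tone. For each marmoset, using accepted trials only, I'll predict the instructed hand by cross-validated linear discriminant analysis across tone and wait, and compare with shuffled labels. Then I'll see whether the burst occurs in animals whose motion is uninformative. If it appears only in the others, I'll report it as possibly movement-related.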